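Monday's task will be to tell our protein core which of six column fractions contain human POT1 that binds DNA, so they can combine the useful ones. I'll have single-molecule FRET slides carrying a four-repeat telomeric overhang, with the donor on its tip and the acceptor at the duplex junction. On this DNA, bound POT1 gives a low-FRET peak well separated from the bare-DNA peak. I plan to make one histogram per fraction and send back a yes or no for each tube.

When would this setup let me down? It would if I were asking how much the bound overhang moves. With human POT1 on four repeats, a pooled histogram looks static while over half the molecules fluctuate, and a junction acceptor gives only about half the largest upward swing seen 4.5 base pairs inside the duplex. That question calls for individual traces and the inner label.

But the core wants to know which tubes bind, and the bound and bare peaks are well separated. The bound peak already includes molecules that make brief excursions. Larger swings would not change a single yes or no, so the stock DNA and ordinary histograms suit this job.

My steps will be these:

1. I'll tether the DNA in a fresh channel for each fraction, sparsely enough to resolve single spots, and record it bare.

2. I'll dilute all six fractions equally into the usual binding buffer. Our working POT1 stock will be the positive control, and equally diluted column buffer will be the blank.

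3. I'll incubate each sample for the same time, rinse out free protein, and image several fields with identical settings.

4. After the routine background and leakage corrections, I'll discard donor-only spots so that they cannot be counted as low-FRET complexes. For the rest, I'll calculate apparent FRET as acceptor intensity divided by the sum of donor and acceptor intensities.

5. I'll build each histogram and calculate the share of molecules in the bound peak, using one boundary between the peaks for all samples.

6. I'll mark a tube as positive when it shifts the population clearly toward the bound peak relative to the blank.

I'll use the junction-labeled DNA as planned and tell the core to combine the positive fractions.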